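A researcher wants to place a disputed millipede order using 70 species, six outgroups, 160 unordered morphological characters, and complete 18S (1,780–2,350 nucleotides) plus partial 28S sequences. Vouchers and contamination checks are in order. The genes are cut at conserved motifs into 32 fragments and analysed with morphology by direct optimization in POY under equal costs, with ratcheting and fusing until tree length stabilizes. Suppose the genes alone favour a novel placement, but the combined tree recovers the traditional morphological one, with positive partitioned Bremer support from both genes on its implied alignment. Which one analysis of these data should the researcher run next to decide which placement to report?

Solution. Start with what needs explaining: the genes prefer one placement alone, yet appear to support another in combination. Contamination has been addressed, and ratcheting and fusing to a stable length make an inadequate search an unpromising explanation. Genuine hidden support is possible, since morphology can settle other branches and expose a shared molecular signal. Accepting that explanation, however, requires an independent measure of what the genes support.

An implied alignment does not provide one. Direct optimization chooses nucleotide homologies together with the tree, and the alignment records the choices that suit the winner. Because morphology helped select that winner, it also helped arrange the molecular columns. Freezing those columns and scoring rival trees denies each rival its own best homologies. Positive partitioned Bremer values can therefore reflect morphology's influence on the alignment, and bootstrapping the same matrix would inherit the bias.

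Now ask whether the effect could be large enough to matter. The 18S sequences differ in length by as much as 570 nucleotides, presumably mostly in expansion regions with many nearly equivalent alignments. Cutting at conserved motifs confines this freedom but leaves it intact within fragments. Under equal costs, long insertions can contribute many steps, easily rivalling the few morphological characters bearing on one node. Varying the costs would test parameter sensitivity, but each resulting alignment would still be fitted to its own tree.

The next analysis should therefore be a combined parsimony search on a fixed alignment built without reference to morphology or either candidate tree, guided by ribosomal secondary structure and excluding regions that cannot be aligned, with partitioned support recalculated there. The exclusions must be settled before any trees are inspected. The researcher should report the traditional placement as corroborated if the genes still support it, the novel one if it wins clearly, and an unresolved conflict otherwise. The present support is very likely inflated, although the traditional placement itself may yet prove correct.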